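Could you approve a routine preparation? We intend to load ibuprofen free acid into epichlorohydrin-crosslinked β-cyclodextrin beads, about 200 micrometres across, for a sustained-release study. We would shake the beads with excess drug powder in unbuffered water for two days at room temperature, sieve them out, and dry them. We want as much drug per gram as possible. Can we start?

I would add a small screen, because most of your cargo will sit undissolved beside an insoluble host. Such a host probably fills only from the dissolved portion, so a liquid that gives tight binding but poor solubility may leave much of its capacity unused.

Ibuprofen acid is only slightly soluble in unbuffered water. Sieving sensibly keeps your beads, but I suspect you would underestimate what they can hold. In the related cyclodextrin nanosponges, soaking in concentrated ethanolic drug and filtering can load about tenfold more than freeze-drying an aqueous supernatant. Part of that may come from recovery, and your beads could shrink in ethanol and admit less, so don't count on the same gain.

Check their swelling and integrity in absolute ethanol. If they cope, stir 5 mg/mL beads with 10 mg/mL ibuprofen for 48 hours in each of absolute ethanol, 50% ethanol and water. Recover all three identically, keeping loose powder out, and dry for about three days at 25 °C. Extract and assay, then use the solvent giving the most drug per bead mass without surface crystals or an initial release burst.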